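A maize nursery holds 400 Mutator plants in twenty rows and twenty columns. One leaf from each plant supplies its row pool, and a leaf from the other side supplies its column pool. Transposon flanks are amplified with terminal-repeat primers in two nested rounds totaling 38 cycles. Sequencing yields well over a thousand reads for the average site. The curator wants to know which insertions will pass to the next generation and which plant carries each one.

The telling detail is the 38 cycles. Each junction has its own repeat variant and flank, and relative efficiency e gives relative yield e^n after n cycles. At e = 0.9, only about 2% remains. Even with deep sequencing, demanding both junctions or heterozygote-like abundance will discard many real insertions. However, a given insertion amplifies similarly in different pools, so use that replication.

1. Verify the transposon bases beyond the primer and align the flanks.
2. Shift reverse-read starts eight bases left to account for the nine-base duplication. Sum both ends, keeping one-ended sites.
3. Multiply each count by the mean pool total divided by its own pool's total.
4. Set a low floor from background in unrelated pools.
5. Call sites above it in exactly one row and one column, even if those counts differ tenfold.

Because opposite leaves were sampled, single-axis sites are probably somatic. Ubiquitous sites are ancestral, and those in several rows and columns need further genotyping. Check that row and column counts correlate, and test progeny, including weak and one-ended calls.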